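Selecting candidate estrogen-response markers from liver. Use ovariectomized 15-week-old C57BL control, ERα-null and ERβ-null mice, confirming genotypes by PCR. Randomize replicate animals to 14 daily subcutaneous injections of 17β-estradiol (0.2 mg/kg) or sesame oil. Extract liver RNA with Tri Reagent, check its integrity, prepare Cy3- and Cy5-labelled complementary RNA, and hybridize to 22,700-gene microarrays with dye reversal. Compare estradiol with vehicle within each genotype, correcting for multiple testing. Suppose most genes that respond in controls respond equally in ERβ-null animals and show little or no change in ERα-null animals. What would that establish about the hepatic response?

Ovariectomy removes most endogenous estrogen, and comparing estradiol with oil within each genotype separates the hormone response from baseline differences between the lines. A response that needs one receptor should disappear when that receptor is absent and persist when the other is removed.

Might the knockouts separate the receptors imperfectly? Some ERα-disrupted lines retain a truncated receptor with partial activity, but that would preserve responses and lead us to underestimate ERα dependence. It could not produce their loss. Likewise, impaired ERα signalling in ERβ-null mice would weaken their responses, yet these match the controls. Neither problem explains this pattern, which also fits ERα being by far the predominant estrogen receptor in liver.

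The result establishes that most of the hepatic transcriptional response to this 14-day estradiol regimen requires ERα, whether through direct or indirect effects, and that ERβ is largely dispensable. Genes that respond strongly in both controls and ERβ-null mice, but not in ERα-null mice, are the candidate markers of ERα activity.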